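A sequencing technician would naturally assume that alkaline extraction rules out a library method requiring double-stranded DNA, since alkali parts the strands. Yet certain alkaline extracts sequence well after precipitation and bead clean-up. Enough suitable DNA persists or re-forms, by a route that remains unexplained.

An RNA biochemist might similarly expect the detergent Empigen to dislodge every protein not bound directly to RNA. The exon junction complex, which closes around the strand, stays on with its locking subunits. In each field, reasoning from the severity of a treatment predicts a failure that does not occur.

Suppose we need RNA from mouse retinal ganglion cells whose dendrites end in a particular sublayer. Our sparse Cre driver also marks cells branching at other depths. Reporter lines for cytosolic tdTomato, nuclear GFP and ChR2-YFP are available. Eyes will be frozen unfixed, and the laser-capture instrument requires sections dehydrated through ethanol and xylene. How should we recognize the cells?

Recognition must follow a seemingly ruinous step, and the temptation is to settle for a cruder readout. Yet signals that are plentiful or held fast frequently come through. Dehydration is the counterpart of alkali or detergent, and YFP tethered to a membrane channel is the counterpart of the locked subunit. Retreating to nuclear GFP would hide branching depth and mix the cell types. Unlike the DNA, though, a label that has leaked away cannot re-form, so the choice of reporter matters.

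Start with ChR2-YFP. Direct multipass fusions preserve the outlines of somata and dendrites in dried, dehydrated dentate gyrus, probably by staying in the membrane. Retina is untested, so cut unfixed pilot sections at 10–12 µm, air-dry five minutes, and use 75%, 95% and 100% ethanol (30 seconds each) and xylene (one minute). Check at 40× that dendrites can be followed to their sublayer. Soluble tdTomato is worth piloting only if somata suffice, and then requires fresh embedding and sections held frozen until rapid dehydration.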